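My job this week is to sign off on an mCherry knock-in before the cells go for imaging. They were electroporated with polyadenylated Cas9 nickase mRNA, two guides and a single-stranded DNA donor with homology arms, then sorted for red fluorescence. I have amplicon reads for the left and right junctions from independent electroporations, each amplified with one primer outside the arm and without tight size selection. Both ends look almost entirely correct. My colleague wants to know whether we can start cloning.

Two nicks and a tailed RNA make me stop to ask what is actually being copied. When LINE-1 ORF2p reverse transcribes a polyadenylated payload, the genomic flap can apparently prime on the tail, leaving extra sequence at the first-strand junction in cells that still fluoresce. That is the setting in which I would want primer binding sites near 30 nt.

Our payload, though, comes in as DNA and is installed by homology-directed repair. The tailed RNA is only there to be translated into nickase. We supplied no reverse transcriptase, and there is no RNA binding site to lengthen, so that concern has no bearing on this edit.

I can read the results in the normal way. I will report the fraction of quality-passing reads that are correct at each end, and since both are high, I see no reason to alter the donor. My colleague can start cloning now. We will genotype the clones as we always do, sequencing across the full insert and checking the other allele before imaging.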